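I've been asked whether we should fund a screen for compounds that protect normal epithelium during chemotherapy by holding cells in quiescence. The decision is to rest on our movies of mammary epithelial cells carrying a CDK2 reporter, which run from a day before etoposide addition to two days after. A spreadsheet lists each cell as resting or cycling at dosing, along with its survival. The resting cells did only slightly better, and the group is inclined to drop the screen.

The screen depends on whether quiescence protects, and this spreadsheet can't settle that. Etoposide may push many cycling cells into quiescence, improving their group's survival. If four fifths convert and fare like resting cells, a 50-point advantage appears as 10. We could abandon a good idea.

I'll extract cytoplasmic-to-nuclear reporter ratios through the whole movie, descendants included, and sort lineages into already quiescent, converting and persistently cycling. Conversion will mean daughters staying at or below 0.5 from three hours after anaphase, or a fall below 0.6 without mitosis, calibrated against untreated traces. Then I'll report each class's share and Kaplan–Meier curve beside the original comparison.

Early deaths pile up in the persistent class, so I'll also classify living cells once most conversions are over and compare only later survival, ignoring drops just before death.

If both quiescent classes do better, I'll request a run with p21-knockout cells, which lack spontaneous quiescence. Extra deaths relative to wild type, beyond any vehicle difference, would support funding, although two-day survival won't establish regrowth.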